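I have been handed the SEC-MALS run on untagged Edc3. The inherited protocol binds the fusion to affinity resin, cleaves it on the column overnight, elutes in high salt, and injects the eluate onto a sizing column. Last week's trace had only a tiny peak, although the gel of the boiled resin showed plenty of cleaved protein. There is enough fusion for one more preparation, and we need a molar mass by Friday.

I should put arginine in the cleavage, elution and running buffers, at a level chosen by a quick screen. The missing protein may have condensed among the beads. Edc3 and Pat1 condense below 1 µM and resist both salt and glycerol, so a saltier or larger wash is unlikely to release it. Arginine dissolves these condensates, but an overnight wait raises the amount required.

I will cleave small samples in solution at pH 7.5 and, within an hour of clouding, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM at equal protein concentration, with salt and glycerol controls. After microscopy and a spin, I will divide each supernatant band by its equal-volume unspun band and pick the lowest dose giving almost full recovery.

These doses are unvalidated, and protein is more concentrated on resin, so I will check protease activity and elution on a few beads first. Then I will cleave and inject on the same day. Running two arginine levels should reveal whether it weakens the oligomer.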